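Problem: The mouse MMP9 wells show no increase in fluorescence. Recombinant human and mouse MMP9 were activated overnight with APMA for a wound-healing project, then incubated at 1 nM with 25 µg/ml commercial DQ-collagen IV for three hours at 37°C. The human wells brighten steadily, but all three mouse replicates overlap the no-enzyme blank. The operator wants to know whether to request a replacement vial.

Keep the vial for now. Commercial DQ-collagen IV is human collagen, and active mouse MMP9 reportedly gives no detectable digestion of it at 1 nM, so these traces are expected. The evidence is thin, so check your own preparation by running 1 nM mouse enzyme on 25 µg/ml DQ-gelatin for 30 minutes. A rising signal confines the failure to the collagen pairing, whereas another flat trace points to poor activation or enzyme quality. Compare the two enzymes on gelatin, starting human MMP9 at 0.25 nM. Calculate (sample slope − blank slope) / enzyme concentration at dilutions where initial rate is proportional to concentration.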